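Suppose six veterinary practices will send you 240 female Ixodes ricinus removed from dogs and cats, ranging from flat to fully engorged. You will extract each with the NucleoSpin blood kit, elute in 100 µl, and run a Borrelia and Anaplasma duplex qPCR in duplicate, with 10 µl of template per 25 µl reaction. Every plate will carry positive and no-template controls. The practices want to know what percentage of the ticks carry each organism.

**Question 1. Most people would divide the positives by 240 once the plate controls pass. What is wrong with that?**

It accepts every negative as true. At 10 µl, extracts like these can block detection completely, even when the tick was flat. For each target, roughly a third of negative extracts can hide as many as 10,000 added copies, so prevalence comes out too low. Plate controls contain no tick extract and cannot reveal this. The positives stand, because inhibition cannot create one.

**Question 2. How do you find out whether your negatives can be trusted?**

Results differ between labs, so test your own extracts.

1. Choose about 20 negatives covering both hosts and all feeding stages. A handful will not do, because unaffected extracts look entirely normal.
2. Spike both targets into the master mix, near the loads you need to detect but high enough to amplify reliably alone.
3. Run each extract at 10 µl and 2 µl, beside a spike-only control.
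4. Count failures and look for Cq delays separately for each target, since one can fail while the other amplifies.

**Question 3. What do you do with the outcome?**

If nothing is inhibited, keep 10 µl and continue spot checks, as zero failures in 20 still allows a rate of about 15%. If inhibition persists at 2 µl, try further dilution or re-purification first, then repeat the spike.

If 2 µl clears the failures or delays, retest every extract that was negative for either target at 2 µl, without spike. Do not compromise on 5 µl, which only reduces the failures. Keep the original screen too, because small volumes miss light infections. For each organism, count the ticks positive at either volume and divide that number by 240.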